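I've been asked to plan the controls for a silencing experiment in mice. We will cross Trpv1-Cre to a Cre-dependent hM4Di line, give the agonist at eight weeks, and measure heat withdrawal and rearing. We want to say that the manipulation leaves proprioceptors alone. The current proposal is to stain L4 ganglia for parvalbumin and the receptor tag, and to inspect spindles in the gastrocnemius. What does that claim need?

It needs the trunk. Trpv1-Cre recombines in some embryonic proprioceptors that serve back muscles and contact median motor column neurons, so these can carry hM4Di too. Back-type cells make up only about a tenth of L3-L4 proprioceptors, so my lumbar sample could easily miss them, and the gastrocnemius says nothing about them. The pattern is known in newborns, so I'll map an Ai14 cross at eight weeks, examining thoracic and lumbar parvalbumin neurons, erector spinae endings, and VGLUT1 boutons on ChAT-positive neurons in both motor columns. If proprioceptors are labeled, I'll drop the general claim.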